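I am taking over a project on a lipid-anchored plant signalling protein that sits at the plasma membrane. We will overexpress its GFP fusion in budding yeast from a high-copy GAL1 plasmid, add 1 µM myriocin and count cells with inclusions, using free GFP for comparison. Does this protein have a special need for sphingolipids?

Free GFP will stay diffuse, so any inclusions of our protein will look special. Yet under these conditions, even GFP carrying only a short plasma membrane anchor ends up in inclusions in most cells. I therefore need GFP with the Ste18 tail on its C terminus as well. I will express all three at similar levels, with and without myriocin, and count after 6 hours of induction. If anchored GFP responds about as strongly as the plant protein, I will not describe the inclusions as specific to our protein.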